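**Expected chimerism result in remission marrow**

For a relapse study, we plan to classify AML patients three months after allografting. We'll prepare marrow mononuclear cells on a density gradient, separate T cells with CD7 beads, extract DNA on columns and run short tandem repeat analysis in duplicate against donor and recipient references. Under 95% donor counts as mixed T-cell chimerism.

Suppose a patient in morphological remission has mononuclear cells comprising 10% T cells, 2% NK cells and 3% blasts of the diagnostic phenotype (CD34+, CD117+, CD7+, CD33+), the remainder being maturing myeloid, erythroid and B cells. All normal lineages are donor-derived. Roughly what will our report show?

The result depends on which cells the beads collect. CD7 is present on T cells and most NK cells, and this patient's blasts also express it. Blasts band with mononuclear cells on the gradient, so all three populations enter the selected fraction. Short tandem repeat analysis then measures their pooled DNA without distinguishing lineage.

With similar recovery and DNA content per cell, the fraction contains 10 parts donor T cells, 2 parts donor NK cells and 3 parts recipient blasts, taking these to be residual leukaemia as their phenotype indicates. Recipient DNA is therefore 3/15, or 20%. Dim CD7 could reduce blast capture, but reaching 95% donor would require blasts to be recovered at only about a fifth of the lymphocytes' efficiency, which cannot be expected with positive bead selection.

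The report will show roughly 80% donor and be classified as mixed T-cell chimerism, although the T cells are entirely donor-derived. Duplicates will agree. In a relapse study, this would make residual CD7-positive leukaemia look like a predictive effect of T-cell chimerism. Selection should use CD3 instead, with purity checked by flow cytometry and residual disease recorded separately.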